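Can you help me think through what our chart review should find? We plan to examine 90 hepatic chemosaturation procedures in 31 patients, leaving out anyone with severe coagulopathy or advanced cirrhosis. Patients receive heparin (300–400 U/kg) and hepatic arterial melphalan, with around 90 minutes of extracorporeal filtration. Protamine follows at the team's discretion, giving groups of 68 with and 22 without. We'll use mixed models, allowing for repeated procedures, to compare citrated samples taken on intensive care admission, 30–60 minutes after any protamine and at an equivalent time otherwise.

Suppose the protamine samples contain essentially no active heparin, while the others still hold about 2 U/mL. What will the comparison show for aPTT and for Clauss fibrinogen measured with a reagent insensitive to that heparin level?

The two assays respond very differently to what is left in these samples. Heparin at 2 U/mL is several times the usual therapeutic concentration and strongly prolongs the aPTT. Clauss testing uses diluted plasma and excess thrombin, and your reagent tolerates that level, so it should report the fibrinogen actually present. Protamine neutralises heparin but does not replace fibrinogen lost through dilution or the circuit.

Discretionary treatment could mean that the groups differed beforehand, or that protamine went preferentially to patients who were oozing. To obscure the aPTT contrast, though, that imbalance would have to rival a large heparin effect, which is implausible with severe coagulopathy and advanced cirrhosis excluded. It could produce a modest fibrinogen difference, so adjust for baseline values, fluids and blood products.

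Excess protamine and factor depletion can also prolong the aPTT. Here they might leave the reversed group somewhat above normal, but they are unlikely to bring it near the unreversed group.

Expect a much shorter aPTT with protamine, roughly 30–50 seconds, against well over 120 seconds without it, with many or most unreversed samples exceeding the analyser's limit. Treat those results as censored, or compare the proportions above the limit, since entering the ceiling as a true value understates the difference. Clauss fibrinogen should be about the same in both groups, although both may be below their preprocedure values. That pattern would reflect heparin reversal with no material effect on fibrinogen.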